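A short list of peptides from acid-treated *Staphylococcus aureus* might be taken to mean that the bacterium makes few proteins. After all, the treatment kills every cell and prepares other species well for mass spectrometry. Yet smashing the cells with beads reveals far more peptides, possibly because acid leaves the wall incompletely disrupted.

Similarly, a transporter may seem to tolerate chemical modification of a site facing the cell's interior, since much of its binding persists. In fact, the membrane has kept most of the reagent away, and adequate detergent exposes the full effect. Whenever a method depends on passing a boundary, whatever is sheltered behind it tends to be underestimated.

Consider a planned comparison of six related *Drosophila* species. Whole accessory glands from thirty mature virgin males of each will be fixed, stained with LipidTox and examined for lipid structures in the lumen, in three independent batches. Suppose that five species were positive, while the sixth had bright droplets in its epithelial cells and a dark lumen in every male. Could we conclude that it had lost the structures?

The boundary in this case is the gland wall. The five relatives say no more about its permeability than other bacteria say about *S. aureus*, and the bright droplets prove only that dye arrived at the wall. A fixed, intact gland can exclude dye in a single species, so a lumen full of lipid could give exactly this result thirty times.

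The correct score is unknown. To resolve it, cut the epithelium of further glands and stain with LipidTox at 1:50 for an hour, treating a positive relative identically. Detergent, though right for the transporter, may dissolve the target here. Verify that the contents remain, and image beside the cut, where stained luminal structures would establish presence. If none appear, repeat with LysoTracker Deep Red at 1:100 and examine the lumen by differential interference contrast. Only if these also reveal no such structures should the species be scored absent, meaning that it has no detectable neutral lipid structures.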